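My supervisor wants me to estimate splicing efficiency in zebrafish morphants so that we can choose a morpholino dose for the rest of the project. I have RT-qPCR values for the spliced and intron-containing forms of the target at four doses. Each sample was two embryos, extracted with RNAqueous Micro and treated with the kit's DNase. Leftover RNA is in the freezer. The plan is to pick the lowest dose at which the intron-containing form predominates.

Genomic DNA would read as unspliced transcript, and this kit can leave some even after two digests. Before choosing a dose, I will run 2 ng without reverse transcription against an ordinary genomic target and a multicopy repeat, with water controls. The repeat catches residue the gene misses. A faint repeat alone means traces; if both amplify, I will redigest, retest and remeasure. New embryos go through RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly all DNA at this input. That ranking has limited support, so I will test those eluates too.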